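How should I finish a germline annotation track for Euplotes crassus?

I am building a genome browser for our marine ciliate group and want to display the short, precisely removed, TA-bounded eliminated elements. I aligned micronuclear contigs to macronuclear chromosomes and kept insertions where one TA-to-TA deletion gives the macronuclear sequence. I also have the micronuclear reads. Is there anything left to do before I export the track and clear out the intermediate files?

Keep those files, because some failed insertions may be pairs of real elements. Aligners fuse two gaps when only a handful of retained bases lie between them. Your single deletion then swallows that spacer plus a retained TA, and neither element reaches the track.

First, map your reads and find pileups of alignment ends, without requiring TA. Set aside chromosome ends. Where a pileup has no accepted call, pull out the failed insertion or reassemble the locus.

For these sites and your other failures, look for two closely spaced TAs at the macronuclear junction. Search the micronuclear segment for the same TAs and spacer, trying spacers from one base up to what your aligner resolves. Annotate two elements if both are TA-bounded, their lengths total the net insertion, and removing both matches the macronucleus exactly. Take the minimum element size from your own confident Euplotes calls, and label ambiguous splits.

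I know of no benchmark for this, or of a pair frequency for Euplotes. Check reads across the spacer and outer junctions, and sequence several amplicons from a separate extraction.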